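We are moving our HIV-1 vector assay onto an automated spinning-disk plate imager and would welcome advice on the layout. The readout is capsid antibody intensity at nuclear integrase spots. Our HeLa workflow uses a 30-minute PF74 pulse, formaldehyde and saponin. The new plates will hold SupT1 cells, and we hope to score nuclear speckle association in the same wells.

The switch to SupT1 matters most. PF74 alone relieves CPSF6 masking in HeLa cells, but here capsids stay misleadingly dim without methanol too. Program 15 µM PF74 for 2 hours at 37°C, formaldehyde fixation, washing, and 10 minutes in ice-cold methanol. Don't assume saponin substitutes. Validate the treatments singly and together whenever cells change, choosing the shortest effective exposure. Include DMSO wells to check nuclear spot counts, as disappearance remains contested. Reserve PF74-free wells for speckle association, integrity and DNA exposure, because the drug can displace and open capsids.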